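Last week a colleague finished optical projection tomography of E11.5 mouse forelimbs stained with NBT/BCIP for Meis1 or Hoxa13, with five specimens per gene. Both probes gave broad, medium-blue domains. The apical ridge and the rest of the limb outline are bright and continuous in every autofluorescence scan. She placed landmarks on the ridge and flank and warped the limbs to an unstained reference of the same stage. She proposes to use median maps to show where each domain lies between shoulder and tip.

Her proposal is sound. Maps of this kind become misleading when dark precipitate conceals a thin landmark epithelium, whose signal is then carried into the tissue beneath and overlaps domains there. In her scans the ridge is visible throughout, so the landmarks sit on real anatomy. Her question also concerns territories much wider than an epithelial layer. She has no reason to restain with fluorescent tyramide, and can finish in the ordinary way.

1. She should record the development times, since they revealed both patterns while preserving autofluorescence and will be a good starting point for later batches.
2. She should keep her present reference. If she needs another, an unstained E11.5 embryo fixed in 4% paraformaldehyde with 0.2% glutaraldehyde will give a strong anatomical image.
3. Alongside the ridge and flank points, each limb should have landmarks at proportional distances along its axes, so that the fit is constrained across the bud.
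4. She should view each thin-plate spline fit against the reference, correct any misplaced points, and pass the stain channel through the same transformation.
5. She can then take the median of the five limbs at every voxel. That is a reasonable number of specimens, and the median gives a cautious outline that one unusual limb will barely affect. A mean would display fainter margins, at the cost of giving darker limbs more influence.
6. As routine quality control, she should compare the combined domains with a few unwarped scans and then describe their positions along the limb.

The legend may describe how staining fades within a specimen. It should avoid comparing absolute amounts between specimens, because chromogenic intensity compresses high expression. With that usual wording, the figure can go ahead from the data she already has.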